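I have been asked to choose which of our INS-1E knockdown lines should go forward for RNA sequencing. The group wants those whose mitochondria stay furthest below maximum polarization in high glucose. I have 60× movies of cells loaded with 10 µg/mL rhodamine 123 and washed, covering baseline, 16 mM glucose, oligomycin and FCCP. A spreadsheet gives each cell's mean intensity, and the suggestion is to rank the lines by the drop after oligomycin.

Before I rank anything, I need to know whether that drop is voltage. A cell's mean reports cytosolic dye only while quenching keeps mitochondrial light constant, and oligomycin can dim that light. Mitochondria supply at least ten times more signal, so 5% dimming can pass for halving the cytosolic dye. I could end up sequencing whichever lines dim most.

I will therefore return to the movies. I will high-pass filter them spatially to isolate mitochondria, take a maximum projection over time, and outline nuclear areas that mitochondria never visit. I will measure those areas in the unfiltered frames, subtract background and divide by baseline. That trace follows cytosolic dye, falling with hyperpolarization, and FCCP should raise it.

Beside it I will plot the filtered mitochondrial signal and the spreadsheet values. If both drop while the nucleus holds steady, that line gets no credit for extra polarization.

Even nuclear responses give me only a shortlist, because lines may differ in mitochondrial content and starting potential. I want calibrated, nonquenching TMRM measurements before we pay for sequencing.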